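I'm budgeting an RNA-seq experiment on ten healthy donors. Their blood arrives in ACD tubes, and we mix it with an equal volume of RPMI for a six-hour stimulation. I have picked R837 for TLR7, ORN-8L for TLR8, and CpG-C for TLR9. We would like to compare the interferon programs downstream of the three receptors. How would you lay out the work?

I would change the design, because two of your arms may have no interferon program to compare. ORN-8L and CpG-C are oligonucleotides. Despite their interferon activity in isolated mononuclear cells (PBMCs), expect chiefly IL-1/NF-κB genes from them in six-hour ACD blood. Receptor identity alone misses this dependence on chemistry and matrix.

For interferon in blood, keep the small molecule R837 and add R848, which will also cause inflammation. For TLR9-driven interferon, plan on PBMCs.

This advice rests on limited evidence, and other groups' results are mixed, so run a pilot before buying libraries. Split a few donations into blood and PBMCs and titrate both oligonucleotides in each. Use R848 as the interferon production control and recombinant IFN-α as the responsiveness control.

Score two sets separately: IFIT1, ISG15, MX1, and RSAD2 for interferon, and IL1B, IL6, TNF, and NFKBIA for inflammation. Each score is the percentage of genes at least doubled against the donor's unstimulated well. Keep an oligonucleotide in the blood interferon comparison only if it demonstrates that response, and rule out endotoxin before crediting it with any inflammation.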